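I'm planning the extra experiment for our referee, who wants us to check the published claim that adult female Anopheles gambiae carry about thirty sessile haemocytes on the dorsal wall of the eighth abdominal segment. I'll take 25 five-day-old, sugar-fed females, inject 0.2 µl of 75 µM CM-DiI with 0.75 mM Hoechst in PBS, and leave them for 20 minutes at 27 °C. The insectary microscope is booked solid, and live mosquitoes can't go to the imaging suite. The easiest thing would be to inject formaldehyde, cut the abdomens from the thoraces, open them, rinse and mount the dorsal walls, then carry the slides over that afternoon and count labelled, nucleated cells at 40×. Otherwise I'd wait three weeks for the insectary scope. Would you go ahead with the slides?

My first worry is whether the label will survive until the afternoon. CM-DiI is designed to be retained through aldehyde fixation, Hoechst works in fixed nuclei, and there is no detergent or solvent step to extract the dye. The labelling, which does need a living animal, is finished before I fix, so a few hours on a slide should cost little.

Could I rinse away the cells I want to count? Sessile haemocytes are attached to the tissue, and the formaldehyde goes in before any cutting, which should secure them further. The rinse mainly removes circulating cells, which the claim excludes anyway. Fixation might trap a few of those, but I see no reason for it to create a population of thirty on one small tergite.

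Could I be counting something else? Pericardial cells and fat body can contribute fluorescence, but they are much larger than haemocytes and distinguishable at 40×. Requiring a nucleus excludes dye aggregates. Live imaging would pose the same identification problem, with movement and cuticle in the way.

That leaves the dissection. The cut from the thorax is at the far end from segment eight, so it does not threaten the target. Opening the abdomen comes closer, and the eighth segment is small enough to tear or fold, which could give a falsely low count. That damage would be visible on the slide, however, and is a matter of handling that doesn't justify three weeks' delay. Even with a few losses, 25 females should distinguish about thirty cells from a handful.

I would go ahead with the slides, and I am fairly confident they will give the referee a sound test. I would score only preparations with an intact, flat eighth tergite, deciding that in brightfield before looking at the fluorescence.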